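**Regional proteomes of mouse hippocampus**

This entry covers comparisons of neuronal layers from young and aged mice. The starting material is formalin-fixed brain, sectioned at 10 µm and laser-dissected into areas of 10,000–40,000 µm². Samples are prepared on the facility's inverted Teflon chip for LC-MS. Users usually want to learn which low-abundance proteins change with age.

A run prepared with routine detergent buffer may miss the faint proteins of interest.

1. **Apply 13 µL of 25 mM TEAB without DDM.** This is the key choice. Teflon probably adsorbs little, and identifications tend to decline as detergent rises.
2. Invert over a prechilled 96-well plate, so that trapped vapour limits drying.
3. Reverse crosslinks on an open 90 °C block for 40 minutes, then cool for five.
4. Add 2.5 µL of 10 ng/µL trypsin/Lys-C and leave hanging at 37 °C for an hour. Digesting on the tip can forfeit about half the identifications.
5. Stop digestion with 1 µL of 10% formic acid, and spin into conditioned C18 tips for cleanup (800 × g, one minute).
6. Search without fixed cysteine alkylation, since none was performed.
7. Validate before using study animals, because experience elsewhere is mixed and brain may behave differently. Compare zero and low DDM on at least five matched areas each, searched separately, with blanks. This matters especially for membrane proteins.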